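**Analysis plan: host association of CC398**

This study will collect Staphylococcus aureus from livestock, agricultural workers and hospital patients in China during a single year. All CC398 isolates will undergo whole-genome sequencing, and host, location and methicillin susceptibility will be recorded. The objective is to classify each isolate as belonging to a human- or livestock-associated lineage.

Chinese livestock CC398 descends from both the classic livestock clade and a separate regional clade, which includes pig MRSA and has "human" canonical SNPs. We will therefore use those SNPs solely to locate the classic clade. Our recombination-masked core-genome tree will include international references and regional human and animal genomes, regardless of methicillin susceptibility. Isolates with human SNPs will count as regional livestock when they belong to a supported animal clade and lack a complete immune evasion cluster, with tet(L), rather than tet(M), as corroboration. Uncertain placements will remain unresolved.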